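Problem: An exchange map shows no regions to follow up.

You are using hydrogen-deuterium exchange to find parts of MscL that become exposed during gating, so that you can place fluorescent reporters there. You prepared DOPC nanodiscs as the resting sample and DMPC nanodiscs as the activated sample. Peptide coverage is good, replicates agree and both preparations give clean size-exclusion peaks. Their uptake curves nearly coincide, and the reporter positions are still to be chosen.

Likely cause: Both samples are closed. A lipid that forms thin bulk bilayers need not flatten a channel within a scaffold. High-melting DSPC, reconstituted cool, is the better candidate despite its longer chains.

Remedy: Remake the activated sample before choosing positions.

1. Take up DSPC in buffer with 20 mM cholate and 0.05% DDM.
2. Combine His-tagged MscL, untagged MSP1D1 and DSPC at a 1:1:80 molar ratio. Leave for 40 minutes at room temperature, without heating toward the 55 °C transition.
3. Apply detergent-adsorbing beads overnight at 4 °C, then isolate by nickel affinity.
4. If DEER is available, test a functional spin-labeled version. Score its normalized distribution P against a simulated closed distribution Q using Σ√(PQ) and the area separating their cumulative curves. Look for repeatably lower overlap and larger separation than in DOPC.
5. Repeat the exchange, watching for extra uptake around the pore entrance.

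Limits: These sites will report expansion, which may fall well short of full opening. The mechanism is unsettled, so validate reporters separately if they will be used in vesicles.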